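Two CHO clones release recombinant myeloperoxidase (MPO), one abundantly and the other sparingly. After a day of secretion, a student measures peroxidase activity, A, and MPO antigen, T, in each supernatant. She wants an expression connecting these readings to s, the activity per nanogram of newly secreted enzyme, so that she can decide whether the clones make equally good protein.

Hydrogen peroxide arising in culture irreversibly inactivates MPO, leaving a fraction f working. Antigen includes the dead enzyme, so A = sfT and A/T = sf. Comparing clones therefore gives (s₁/s₂)(f₁/f₂). Survival differs between clones, so f does not cancel.

To bring f near one, include catalase throughout culture and at collection. Titrate from about 0.5 µM to a shared dose where both ratios plateau. Catalase also consumes assay peroxide, so immunocapture MPO and wash before measuring A. Measure T in separate wells. Now A/T approximates s.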